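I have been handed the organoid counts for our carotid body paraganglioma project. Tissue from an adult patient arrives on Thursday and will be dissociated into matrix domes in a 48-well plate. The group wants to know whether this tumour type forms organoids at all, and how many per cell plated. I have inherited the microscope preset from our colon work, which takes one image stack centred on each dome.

An image count covers only the area photographed, and cells need not stay where I plate them. In the related adrenal tumour, pheochromocytoma, organoids can appear outside the dome after about a fortnight, while cells inside weave a network that shrinks into a dense cluster. With this preset, I could call a productive well empty, or report that cluster as our first organoid.

That behaviour is thinly documented and may not carry over to paraganglioma, so I need to look. I will take 4× scans of the full well and dome depth on Thursday and weekly afterwards, marking the starting outline. Outside organoids, organoid-like structures inside and dense clusters each get a column. I will fix one size cutoff, exclude plated aggregates, and report organoids per viable cell by location and day, omitting clusters.

Anything outside could be loose, so I will change medium by hand and examine what I remove. When harvesting, I will save the medium and floor rinse before dissolving the matrix, tube clusters separately, and rescan for anything left behind.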